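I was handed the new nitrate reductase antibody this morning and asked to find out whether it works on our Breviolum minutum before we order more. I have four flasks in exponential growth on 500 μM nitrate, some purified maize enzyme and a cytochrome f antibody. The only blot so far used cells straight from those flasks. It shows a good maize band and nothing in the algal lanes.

If I reported that the antibody misses the algal enzyme, I could be rejecting a good reagent. Cells accustomed to nitrate often hold too little enzyme to see, even while growing on it. I need cells that have just met nitrate after going without.

I will save a pellet from each flask, then wash the rest into nitrogen-free medium on Monday. On Friday I will take baselines and split each culture into 500 μM nitrate, 500 μM ammonium and no nitrogen. Darkness weakens the response, so everything goes under about 150 μmol photons per square metre per second. I will collect at three and six hours and extract at once, since the protein is lost when nitrate is withdrawn.

My readout will be the background-corrected band near 110 kDa divided by cytochrome f near 32 kDa, with the maize enzyme alongside. A repeatable rise with nitrate, confirmed by peptide competition, would justify the order. If only maize gives the band again, I must check my timings and extraction before blaming antibody recognition.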